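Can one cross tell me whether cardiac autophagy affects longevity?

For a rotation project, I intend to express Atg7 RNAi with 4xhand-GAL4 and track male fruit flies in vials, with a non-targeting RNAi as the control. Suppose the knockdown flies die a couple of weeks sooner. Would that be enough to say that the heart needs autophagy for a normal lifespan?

Best answer: No. With Stim or Orai RNAi, this driver also damages wings, and carrying them causes much of the early death in males. For Atg7, treat that as a possibility and inspect newly eclosed flies. Normal wings probably need no clipping. If they are blistered or torn, compare winged and wingless cohorts of both genotypes, clipping at eclosion, and use the wingless deficit if the gap shrinks. Either way, repeat the assay with tinC-GAL4 and its own controls, and credit the heart only if that knockdown also shortens life.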